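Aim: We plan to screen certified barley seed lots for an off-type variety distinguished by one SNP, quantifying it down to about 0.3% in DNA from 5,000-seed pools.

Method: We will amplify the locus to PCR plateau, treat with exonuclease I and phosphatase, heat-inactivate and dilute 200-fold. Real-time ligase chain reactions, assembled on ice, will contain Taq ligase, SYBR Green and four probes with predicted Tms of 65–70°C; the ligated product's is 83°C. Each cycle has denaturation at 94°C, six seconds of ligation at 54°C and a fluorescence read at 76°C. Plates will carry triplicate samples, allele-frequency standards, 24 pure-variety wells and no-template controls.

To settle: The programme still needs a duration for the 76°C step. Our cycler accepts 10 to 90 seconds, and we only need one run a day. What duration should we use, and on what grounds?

Taq ligase is still active at 76°C, so we cannot assume that the chemistry pauses while the cycler reads. Even the shortest hold is longer than our six-second ligation step, and 90 seconds is fifteen times as long. With only one run a day, speed is irrelevant, and the choice rests on what happens in the well during that time.

The read temperature is meant to melt the probes while leaving the ligated product paired. However, a Tm is a midpoint, and ours are only predictions. Magnesium and SYBR Green can stabilize duplexes, so a probe predicted to melt at 70°C may still pair briefly at 76°C, and any ligation is permanent. We would expect the rate to be low, particularly on a mismatched target. Still, any wrongly joined product becomes a perfect template in later cycles, and at 0.3% we have over 300 normal copies for each off-type copy. A longer hold therefore risks adding background where we have little room for it. It also adds heat exposure for the enzyme, although the 94°C steps probably dominate that wear.

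Would a longer hold buy us anything? There is no polymerase extension to finish. Newly ligated product is already paired with its template, dye binding is fast, and short probe duplexes should melt quickly once the well reaches temperature. Thermal lag could leave some probe fluorescence, but small reaction volumes should settle within seconds, and a steady remainder is removed as baseline. Nor should we need extra ligation time for sensitivity, since plateau PCR product remains abundant after a 200-fold dilution. Our limit is much more likely to be background than lack of signal.

We are fairly confident about the direction of this tradeoff, though the penalty for a long hold could be small. The standards and 24 pure-variety wells already planned will show whether 0.3% separates from zero. We will use 10 seconds, because that should be enough to read the product while allowing the least time for unwanted ligation.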